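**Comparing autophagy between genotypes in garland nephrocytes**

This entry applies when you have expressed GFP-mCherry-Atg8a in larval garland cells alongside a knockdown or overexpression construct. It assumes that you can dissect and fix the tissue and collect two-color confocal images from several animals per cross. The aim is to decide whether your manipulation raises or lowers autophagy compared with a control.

1. Match the driver, rearing temperature and number of UAS constructs, because unequal expression would mimic a change in turnover.
2. Run neutral, Tor RNAi and Atg5 RNAi crosses. The evidence is limited and varies by lab, so continue only if Tor knockdown darkens your cells and Atg5 knockdown brightens them.
3. Choose one exposure that captures both extremes, since clipped signals hide differences.
4. **Record mean GFP over each whole cell**, using a consistent plane and subtracting background. Skip puncta counts and red/green ratios, because the reporter seems to be cleared too fast to mark large vesicles, and mCherry is uneven.
5. Average cells by a fixed selection rule within each of roughly five to ten larvae, since animals are the independent units.
6. Divide each average by the control group's mean. **Interpret less GFP as more autophagy**, because active cells use the reporter up. Equating brightness with activity inverts the answer.
7. Verify key findings by electron microscopy, as this relative index also responds to cell size and protein synthesis.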